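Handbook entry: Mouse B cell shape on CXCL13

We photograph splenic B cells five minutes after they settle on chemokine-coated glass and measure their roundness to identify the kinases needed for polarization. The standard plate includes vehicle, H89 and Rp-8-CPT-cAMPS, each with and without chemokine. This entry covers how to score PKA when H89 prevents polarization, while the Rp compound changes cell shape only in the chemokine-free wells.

Most people would first trust the more selective drug and score H89's effect as off-target. However, rising cAMP can outcompete an Rp compound, producing a false negative.

1. Repeat with one-third and one-quarter of the coating concentration, leaving the antagonist unchanged. This matters most, since weaker stimulation can restore inhibition. Vehicle cells must still polarize clearly.
2. Express roundness as a change from matching drug-treated, unstimulated wells, because inhibitors can shift the starting shape.
3. Record cAMP and PKA biosensors every ten seconds after adding soluble chemokine. Gi coupling cannot predict the result: in CEM T cells, CXCL12 causes a fast, partly calcium-dependent cAMP increase.
4. Compare cell-permeant Ht31 (20 µM, one hour) with its inactive control, because extra cAMP cannot outcompete this anchoring blocker.
5. Score PKA as contributing if activation comes first, the antagonist works on lighter coatings, and Ht31 agrees. Record both coating doses.

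This approach rests mainly on pharmacology in one human line, so step 3 is essential in B cells. If CXCL13 leaves cAMP unchanged, the reasoning does not apply.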